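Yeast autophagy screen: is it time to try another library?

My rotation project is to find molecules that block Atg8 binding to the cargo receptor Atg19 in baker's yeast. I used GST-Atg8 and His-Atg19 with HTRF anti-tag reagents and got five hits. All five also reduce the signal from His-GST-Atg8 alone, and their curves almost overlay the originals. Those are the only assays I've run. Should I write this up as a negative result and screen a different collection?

Accepted answer: You don't have a negative result yet. Your two assays share the detection reagents, but they also share Atg8. Overlapping curves could come from interference with the reagents or from one binding event on Atg8 that affects both signals. One plausible, untested route is that GST dimers allow transfer between molecules and a ligand changes how those molecules sit together.

The missing experiment is His-GST with no Atg8 attached. Save all five compounds until you have done it.

To make the comparison fair, choose the His-GST-Atg8 concentration by titrating to your original assay's signal. Put His-GST in at that concentration as well, because dimerisation depends on concentration, and use the same antibody mix and buffer throughout.

Dose each compound against the protein pair, the dual-tagged Atg8 and His-GST. Work out R = 10,000 × (signal at 665 nm / signal at 620 nm), followed by percent inhibition = 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Plot the donor signal too, since coloured or fluorescent compounds can distort a ratio.

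If a compound suppresses His-GST in about the same range as the pair, you can write it off. If His-GST is unaffected, treat it as a possible Atg8 ligand and take it to thermophoresis or SPR with the GST removed from Atg8. Should any later hits leave both controls untouched, keep them and measure them alongside, since their binding site is an open question.

After that, see whether less native Atg19 co-immunoprecipitates per unit of recovered Atg8, and then whether Atg8-dependent cargo delivery falls in yeast cells.

I can't give you odds, because the evidence behind this reading is thin. Your compounds might simply aggregate or denature Atg8. Still, one control and a binding measurement are worth doing before a whole new screen.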